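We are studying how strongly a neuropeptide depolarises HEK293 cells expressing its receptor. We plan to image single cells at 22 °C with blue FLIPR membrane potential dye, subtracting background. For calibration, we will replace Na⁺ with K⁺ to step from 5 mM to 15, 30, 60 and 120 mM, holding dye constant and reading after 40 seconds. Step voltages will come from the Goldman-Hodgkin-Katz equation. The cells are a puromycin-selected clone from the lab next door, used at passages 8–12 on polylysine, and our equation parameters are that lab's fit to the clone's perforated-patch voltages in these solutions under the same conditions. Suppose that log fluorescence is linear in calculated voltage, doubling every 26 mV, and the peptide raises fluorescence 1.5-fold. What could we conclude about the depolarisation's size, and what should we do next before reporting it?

What size does the calibration imply? If fluorescence doubles every 26 mV, a 1.5-fold rise corresponds to 26 × log₂(1.5) = 26 × 0.585, or about 15 mV.

Can I trust a calculated voltage axis? This would be my main worry with textbook permeabilities, since wrong voltages could still give a convincing straight line. Here, however, the parameters were fitted to perforated-patch voltages from this clone, in these solutions, under the same conditions. The axis already rests on measurement, so I see no reason to repeat the patching.

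Could the dye read differently during calibration and stimulation? Its concentration is constant, background is subtracted, and it responds over seconds, making 40 seconds a reasonable settling time. It redistributes according to voltage regardless of which ion carries the current, so the peptide need not act through potassium. A very brief spike would be smoothed, which means the estimate describes the response on the dye's timescale.

Am I extrapolating or approaching saturation? Starting from rest in 5 mM potassium, a modest depolarisation should fall within a series extending to 120 mM, and the log-linear relationship shows no flattening. Using a fold change also largely cancels differences in brightness between cells.

Could the cells have drifted since they were patched? A selected clone used over a narrow passage range gives me no specific reason to think so.

What would I report, then? I would conclude that the peptide depolarises these cells by about 15 mV at 22 °C, and I am fairly confident of that approximate size. No further calibration experiment is needed. I would convert each cell's response and write up the result with its uncertainty across independent experiments, stating that the voltage scale came from the neighbouring lab's perforated-patch fit.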